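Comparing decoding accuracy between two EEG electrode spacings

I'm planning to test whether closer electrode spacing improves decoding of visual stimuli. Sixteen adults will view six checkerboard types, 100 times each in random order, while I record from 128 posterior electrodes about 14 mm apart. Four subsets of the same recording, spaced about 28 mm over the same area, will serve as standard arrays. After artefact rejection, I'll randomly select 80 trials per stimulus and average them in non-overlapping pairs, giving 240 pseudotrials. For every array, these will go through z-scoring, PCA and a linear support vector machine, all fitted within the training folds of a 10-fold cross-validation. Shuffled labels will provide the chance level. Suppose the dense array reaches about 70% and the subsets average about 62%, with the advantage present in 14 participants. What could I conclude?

The comparison uses the same participants, trials and scalp area, so attention, session quality and coverage are matched. Non-overlapping pairs keep any trial from appearing in both training and test data, and fitting the transformations within folds prevents preprocessing leakage. Chance should be near 16.7%, well below both results.

One possible concern is that pair averaging favours one density. Averaging two trials roughly halves the variance of trial-independent noise, but it does so for every array while preserving the expected evoked pattern and the spatial correlation of the noise. Selecting channels before or after averaging gives identical data. Averaging can raise accuracy and alter the size of the gap, but it cannot give the dense array information absent from the original recording. Serious distortion would be most likely near chance or ceiling, and 62% and 70% are far from both.

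A second question is why closer spacing helps. The dense array has 128 channels against about 32, so it could capture finer voltage patterns, estimate broad patterns with less sensor noise, or cancel shared background activity better. The latter two could plausibly supply much of an eight-point gain. However, more channels over a fixed area are part of what increased density means, so this limits the mechanistic claim without undermining the practical comparison.

The supported conclusion is that 14 mm spacing decodes these checkerboards better than 28 mm spacing over the same posterior region, by about eight percentage points for two-trial averages with this pipeline. An advantage in 14 of 16 participants gives a two-sided sign-test probability of about 0.004, and averaging four subsets guards against one unlucky layout. The dense array therefore provides more usable stimulus information, although attributing that specifically to finer spatial detail would require a further test, such as removing high spatial frequencies while retaining all 128 channels.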